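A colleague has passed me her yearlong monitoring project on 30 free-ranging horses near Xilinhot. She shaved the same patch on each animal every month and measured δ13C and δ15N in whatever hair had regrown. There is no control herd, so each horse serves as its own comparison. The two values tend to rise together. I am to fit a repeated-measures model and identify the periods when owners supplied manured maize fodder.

What would these horses look like if nobody fed them? On this kind of steppe, wild C4 herbs can run about 2.3‰ higher in δ15N than the C3 herbs beside them, with species spanning roughly 1–5‰. A flush of saltwort or amaranth could lift both isotopes. Comparing a horse with itself cancels trophic enrichment but leaves that dietary effect intact.

I need the plant offset first: D = C4 δ15N − C3 δ15N. I'll pair plants within unmanured sites to keep climate out of it, and weight them by what horses eat. One species can scatter by 2.5–3‰ regionally, so I need replicates. Meanwhile, I'll work with 2.3‰ and rerun across 1–5‰, at zero and below zero.

Next I'll get each sample's C4 fraction from hair endpoints: f = (sample δ13C − C3 endpoint) / (C4 endpoint − C3 endpoint). Should the C4 and C3 nitrogen concentrations, N4 and N3, differ, I'll substitute f × N4 / (f × N4 + (1 − f) × N3).

For each horse, wild forage predicts a change of D × (current f − starting f). I'll take that away from its measured δ15N change and model the remainder, propagating errors in D, diet and the period means. The error in D is shared, so having 30 horses won't average it away.

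Periods with remainders compatible with zero get described as explicable by grazing, with fodder still possible. Clearly positive periods become candidates for manured feed, though drought, dung-rich ground and nutritional stress need considering.

I can't take D on trust, because other groups' findings are mixed and perennial C4 grasses may behave differently. I'll compare it with the slope of δ15N on f in wild herbivores from the same year. I'll also ask for some of the maize, to see whether it is enriched at all.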